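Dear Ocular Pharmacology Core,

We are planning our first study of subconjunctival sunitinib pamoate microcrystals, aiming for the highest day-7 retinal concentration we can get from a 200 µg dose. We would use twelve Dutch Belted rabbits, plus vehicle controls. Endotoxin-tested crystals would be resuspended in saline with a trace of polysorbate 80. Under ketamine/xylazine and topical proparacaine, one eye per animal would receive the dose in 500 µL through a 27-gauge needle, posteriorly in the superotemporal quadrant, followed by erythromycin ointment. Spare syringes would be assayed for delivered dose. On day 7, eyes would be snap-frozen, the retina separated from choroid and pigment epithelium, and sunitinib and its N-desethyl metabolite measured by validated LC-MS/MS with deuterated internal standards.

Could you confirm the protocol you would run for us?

Dear colleagues,

Your day-7 concentration will depend on how much crystal stays against the sclera, so we traced the dose from syringe to tissue. Settling, adhesion and needle retention could all reduce delivery, but the polysorbate and spare-syringe assays address these. Endotoxin testing reduces the risk of inflammation altering clearance, and a validated assay with deuterated standards should handle matrix effects.

A spare syringe, however, empties into a vial without resistance, whereas 500 µL under rabbit conjunctiva raises a large, tense bleb. That volume can be injected, but it encourages reflux through the needle track and spreads material away from the posterior site. Escaping fluid would carry crystals into the tears, so the syringe assay could report the full dose while the eye retains substantially less. The extra fluid offers little in return, because it is absorbed within hours, roughly speaking, while the poorly soluble crystals must supply drug all week. Your suspension is only 0.4 mg/mL, so there is ample room to concentrate it.

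We also considered pigmentation. Sunitinib binds melanin, so the choroid and pigment epithelium may hold much more than the retina, and carryover could inflate the result. You already separate these tissues and snap-freeze the eyes to limit redistribution, so careful dissection should contain that risk. Albino rabbits would remove binding that is relevant to human eyes, and we would keep the Dutch Belted animals. The ointment is applied after injection and is unlikely to disturb the depot.

We would run your protocol with one change: give the same 200 µg in 50 µL, at 4 mg/mL. This is still a dilute suspension that should pass through a 27-gauge needle, as your planned syringe assays will check. We are fairly confident that the smaller volume lowers the risk of a reduced and variable retained dose, although we cannot predict how much retinal concentration will improve. Everything else would stay as you propose.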